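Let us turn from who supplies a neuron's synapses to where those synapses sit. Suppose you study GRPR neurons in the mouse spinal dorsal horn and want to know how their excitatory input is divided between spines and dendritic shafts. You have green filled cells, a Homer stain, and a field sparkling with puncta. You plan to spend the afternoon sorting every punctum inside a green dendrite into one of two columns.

Before you start, look at the spine heads. On these neurons, many will seem empty, because Homer staining at many of their synapses is almost undetectable. The sparkle around them comes largely from other cells and cannot vouch for yours. Would measuring Homer1 mRNA warn you? It would not, because the message is not reduced. We do not know why the staining is weak. Your total will be short, and unless spines and shafts lose the same proportion, your ratio will be wrong too.

So give the cell a marker of its own. Into a GRPR driver mouse, inject two Cre-dependent viruses, one for GFP and one for PSD95-tagRFP. Allow about eighteen days, with tamoxifen on day four or five for an inducible line. Find dendrites expressing both, image them at high resolution, and sort the red puncta. Your answer is spine puncta divided by spine plus shaft puncta.

Stay a little sceptical, though. Added PSD95 can reshape synapses and might miss some. Look for glutamatergic boutons opposite the puncta, and check spine density against animals given GFP alone.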